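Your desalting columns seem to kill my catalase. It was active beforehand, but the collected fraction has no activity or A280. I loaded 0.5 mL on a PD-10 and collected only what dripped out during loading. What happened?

Your catalase almost certainly stayed in the column, unharmed. A PD-10 has a void volume of about 2.5 mL, so protein only starts emerging after that much liquid has gone in. The 0.5 mL you collected was just buffer displaced from the bottom of the bed. That also explains the missing A280, since inactivated protein would still absorb.

If you still have the column and it's wet, you can probably recover the enzyme:

1. Add 2.0 mL of your equilibration buffer and let it run in completely. This brings your load up to 2.5 mL. Keep the drips just in case.
2. Move to clean tubes and add another 3.5 mL, collecting seven 0.5 mL fractions. Expect most of the protein in the first four or five.
3. Read A280 against the same buffer, or follow the haem at 405 nm. For a faster check, put a few microlitres of each fraction into a drop of 3% hydrogen peroxide and watch for fizzing.
4. Pool the active fractions and compare total units with what you loaded, since the sample will be diluted roughly three- to fourfold.

If the column has been standing for hours or longer, it's still worth eluting, as catalase is fairly robust. The bands will have diffused, though, so collect a few extra fractions and expect some salt carryover. If it has dried out or been thrown away, start with fresh sample, equilibrate a column with about 25 mL of buffer, load your 0.5 mL and follow the same steps. The top frit stops the flow between additions, so you don't need to rush.

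For routine samples of this size, a PD MiniTrap G-25 is a better fit, taking 0.5 mL and eluting it in 1 mL. A spin desalting column rated for that volume dilutes even less. Otherwise, stay with the PD-10 and bring the pool back down in a 30 kDa centrifugal concentrator.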